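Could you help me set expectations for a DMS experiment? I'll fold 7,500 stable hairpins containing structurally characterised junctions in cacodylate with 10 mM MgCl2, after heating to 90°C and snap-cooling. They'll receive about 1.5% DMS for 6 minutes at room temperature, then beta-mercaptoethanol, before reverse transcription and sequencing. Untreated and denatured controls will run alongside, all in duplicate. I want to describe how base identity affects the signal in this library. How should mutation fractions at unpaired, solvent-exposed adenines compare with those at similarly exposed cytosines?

The comparison comes down to how readily DMS methylates adenine N1 versus cytosine N3, and how often reverse transcription records each adduct as a mutation. Adenine N1 is generally the more reactive site near neutral pH, and the usual mutational profiling enzymes detect both adducts well. Your enzyme will influence the ratio, but it would need a substantial bias towards cytosine to reverse the order.

I did consider whether six minutes at room temperature might give a pattern peculiar to those conditions. Warmer, shorter treatments change overall modification and can loosen marginal junction contacts. However, you are comparing bases that are already exposed, in the same reaction, so temperature would have to change their relative rates considerably to alter the ranking. That is unlikely, and your question concerns this library anyway. Saturation could compress the difference, but only if individual sites were modified tens of percent of the time, whereas I'd expect a few percent here.

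Expect exposed adenines to show higher mutation fractions than similarly exposed cytosines, by roughly twofold as a working estimate. The distributions will be broad and overlapping because neighbouring sequence, stacking and local contacts also matter, and both should sit well above those of Watson-Crick paired bases. Subtract the untreated background and report adenines and cytosines separately. Your denatured sample should show the same ordering and provide a baseline for each base, so that a lower cytosine signal isn't mistaken for greater protection.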